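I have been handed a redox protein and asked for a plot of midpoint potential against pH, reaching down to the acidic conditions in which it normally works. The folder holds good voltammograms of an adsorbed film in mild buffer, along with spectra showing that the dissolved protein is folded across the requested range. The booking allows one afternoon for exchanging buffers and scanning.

What do I actually know about acid? Only that the free protein tolerates it. Contact with the electrode might deform it once its charge changes, and restoring the buffer might not undo that. This explanation is unproven and some proteins are unaffected, but I should budget as though each acid exposure uses up a film.

I will therefore collect the indispensable mild-buffer data first. Each small step lower gets its own film and ends back in the original buffer. My test is final peak area over initial peak area, with baselines subtracted, compared against a film that undergoes the same exchanges without a pH change.

If a wave collapses and stays lost, I will discard the film without fitting the remnant. I should not simply blame desorption. I can repeat under a dialysis membrane to stop escape and add salt to look for reversible electrostatic effects. Continued failure, given intact solution spectra, would point to the surface.

My plot will name the electrode and end where its usable range ends, even if that falls short of the request.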